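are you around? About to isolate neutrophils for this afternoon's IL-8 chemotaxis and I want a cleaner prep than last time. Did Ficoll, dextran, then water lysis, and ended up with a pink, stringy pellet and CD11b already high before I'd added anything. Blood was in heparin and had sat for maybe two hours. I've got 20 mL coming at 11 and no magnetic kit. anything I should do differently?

The main things I'd change are to start as soon as the blood arrives and make the lysis gentler. Pink means leftover red cells, and stringy usually means DNA from damaged leukocytes, so I suspect the pellet was poorly dispersed and the water step too harsh. That and the two-hour wait could both raise CD11b, as could endotoxin.

Ask now for ACD or citrate tubes (EDTA also works), which limit activation and clumping. If it has to be heparin, just start promptly. Use polypropylene, fresh endotoxin-free reagents, especially the dextran, and calcium- and magnesium-free HBSS. Keep the separation at room temperature.

I'd do dextran first to clear most red cells early. Mix the blood 1:1 with 3% dextran 500 in saline and let it settle for 20 to 30 minutes. Layer the upper phase over Ficoll in two tubes and spin at 400 g for 30 minutes with the brake off. Remove the mononuclear band and all the Ficoll, then move the pellets to a fresh tube.

Flick the cells fully loose, add 10 mL of cold 0.2% NaCl for a timed 30 seconds, then 10 mL of 1.6% NaCl, measured out beforehand. Spin at 250 g for 5 minutes. Repeat once at most, since a faint pink tinge won't hurt chemotaxis. Don't vortex, and remove any strings with a 70 µm strainer.

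Expect roughly 20 to 50 million cells in about 90 minutes. Hold them at no more than 5 million per mL with 0.5% low-endotoxin BSA, restore calcium and magnesium just before the assay, and use them within two hours. Aim for 95% viability and purity, and include buffer-only wells alongside about 10 nM IL-8.

Stain a little whole blood on ice at arrival and compare its CD11b with the finished prep. A modest rise is normal. If it's still large, try Polymorphprep or a plasma-Percoll gradient next time, which can often spare you the lysis.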